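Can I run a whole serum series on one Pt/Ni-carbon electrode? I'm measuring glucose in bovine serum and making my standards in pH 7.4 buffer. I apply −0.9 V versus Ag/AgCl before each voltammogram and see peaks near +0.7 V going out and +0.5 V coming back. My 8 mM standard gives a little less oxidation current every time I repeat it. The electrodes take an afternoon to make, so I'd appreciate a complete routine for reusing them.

The change that matters most is adding a hold at −0.2 V for 60 s after each scan.

Your platinum mostly makes the surface alkaline, and NiOOH oxidizes the glucose. The resulting gluconolactone hydrolyzes to gluconate, which probably sticks to oxidized nickel until the potential goes mildly negative. Oxidative cleaning suits electrodes where platinum or gold reacts with the sugar, but on yours even 0 to +0.2 V harms repeatability. Nor is the existing −0.9 V step enough. It may convert the adsorbed product into something else, so release that product beforehand.

Turn off the stirrer and program this cycle:

1. Generate hydroxide at −0.9 V for 20 s.
2. Without pausing, sweep from 0 to +0.8 V and back. Try 50 mV/s first.
3. Stay in that solution and hold −0.2 V for 60 s.
4. Swap in the next solution.

Run five cycles in fresh buffer before calibrating. You should see less background and clearer nickel peaks, and this also helps reduce urate and ascorbate interference.

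Calibrate using R = |anodic current near +0.7 V / cathodic current near +0.5 V|. Glucose consumes NiOOH, so the return peak keeps shrinking after the forward peak levels off. Expect linearity up to a few millimolar, at the cost of a roughly fivefold higher detection limit. Establish your own ranges, as 8 mM may need a separate line.

Dilute serum fivefold in buffer and multiply the result by five. Neat serum can read severalfold low, and a stronger pulse won't rescue it.

Finally, the hold has limited evidence behind it and may not be optimal for your coating. Repeat your highest standard on separate electrodes, one without a hold and others with holds around −0.2 V, and pick the least drift. Watch both raw currents, since R can look stable while active sites disappear. Finish by confirming clean blanks and recovery of serum spikes.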